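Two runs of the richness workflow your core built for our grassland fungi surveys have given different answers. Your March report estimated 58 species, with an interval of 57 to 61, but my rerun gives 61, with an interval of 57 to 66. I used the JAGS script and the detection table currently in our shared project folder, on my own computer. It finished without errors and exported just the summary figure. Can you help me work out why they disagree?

My best bet is that the detection table or script has changed since March, with poor convergence next. Your upper limit has moved by five species, more than I'd expect from random variation between well converged runs, but the figure alone can't identify the cause.

Copy the folder before rerunning anything, then check these in order.

1. Compare the table with the March version, using the folder's version history or the core's archived inputs if available. Check species, sites, visits and total detections. The shared lower limit of 57 may simply be the observed count, but an unchanged species list doesn't mean unchanged data. More species seen only once, or missed visits entered as zeros instead of NA, can raise the estimate of unseen species.

2. Compare the scripts, especially the priors, covariates and number of all-zero species added for augmentation. A ceiling near 61 in March would have cut off that interval, in which case it needs raising. Also check that both outputs use the same statistic and interval width, since a mean with a 95% interval can look quite different from a mode with a 90% interval.

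3. Check convergence, because JAGS can finish without errors even when chains disagree. Rerun with three chains and save the fitted object with saveRDS(), along with sessionInfo() and the JAGS version. For richness, look for overlapping traces, R-hat below about 1.01 and an effective sample size of 1,000 or more. Try running longer if it falls short, and bear in mind that the March fit needs the same check. If the inclusion prior is dbeta(0.001, 1) and you missed almost no species, the indicators that include unseen species can switch so rarely that even long runs disagree. Start them all at 0 in one chain and all at 1 in another, since chains stuck at the observed count can look precise. If richness keeps sticking, check the community parameters separately and report the sticking with your estimate.

The most decisive test is to run the current script on the March table with two different JAGS seeds and those varied starts. If both return about 58, the table explains it. If they disagree appreciably, sampling is the problem. If both return 61, look to the script or the March run itself.

If the March files can't be recovered, use a converged fit to the checked current table and note that it supersedes the report.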